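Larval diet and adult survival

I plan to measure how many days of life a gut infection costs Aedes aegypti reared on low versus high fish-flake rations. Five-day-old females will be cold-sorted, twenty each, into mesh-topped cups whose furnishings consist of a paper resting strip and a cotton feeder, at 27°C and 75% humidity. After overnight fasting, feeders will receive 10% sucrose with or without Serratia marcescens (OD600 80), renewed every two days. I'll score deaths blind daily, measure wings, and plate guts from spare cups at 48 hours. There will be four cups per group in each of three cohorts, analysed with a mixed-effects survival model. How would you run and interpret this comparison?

Earlier deaths in the Serratia cups would show that something about those cups shortens life, so I am asking whether that could happen without infection. Cold sorting and overnight fasting are shared with the controls, and each larval ration has its own uninfected baseline, so neither handling nor ordinary differences in longevity concern me much. Wing measurements will show whether the diets changed body size.

What catches my attention is that the cotton feeder is the only source of both sugar and water. At OD600 80, it carries a dense bacterial slurry, which can consume sucrose, accumulate acidic products and coat the cotton over two days. Females that avoid it or feed poorly have nothing else to drink, while controls always have clean sucrose. Humidity of 75% slows water loss but does not replace drinking.

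That could also generate the diet effect. Small females from low rations generally have fewer reserves and lose water faster for their size, so they could die sooner beside an unpalatable feeder even if the bacteria were harmless. Gut plating at 48 hours would confirm that survivors swallowed bacteria, but not that they kept drinking enough. Adding water alone would leave the possible sugar shortage, whereas a permanent clean sugar feeder would let them avoid exposure.

I would make two changes. First, I would limit exposure to about a day, then give every cup clean sucrose and count survival from that point, so the 48-hour plating also tests persistence. Second, I would dye both exposure meals and follow only visibly fed females, recording the excluded fraction in each group. I would then compare days lost against each diet's own control, interpreting this as the cost of one infectious exposure. I am fairly confident that continuous dosing risks confusing infection with hunger and thirst, though I cannot say how large that contribution would be.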